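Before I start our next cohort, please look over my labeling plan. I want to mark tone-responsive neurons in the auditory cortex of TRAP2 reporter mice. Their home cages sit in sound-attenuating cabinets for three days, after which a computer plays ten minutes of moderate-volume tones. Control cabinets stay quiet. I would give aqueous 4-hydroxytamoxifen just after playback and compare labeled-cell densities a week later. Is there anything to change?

Dosing just after playback is appropriate. Early dosing causes trouble when the delivery procedure excites the region being studied, as a needle does in the central amygdala during a formalin experiment. There, lasting pain-driven activity lets you wait about five hours for the needle response to subside. Your tones reach untouched mice in their own cages and end after ten minutes, so a long wait would only lose signal.

1. Habituate the animals to handling for five days beforehand.
2. Dissolve 4-hydroxytamoxifen on the day to 5 mg/mL in saline with 5% DMSO and 5% Tween-80.
3. When playback ends, quietly inject 50 mg/kg intraperitoneally. Treat controls identically at the same time of day, so that both groups share any labeling from this injection.
4. Keep the cabinets quiet until the next day.
5. After a week, count matched auditory cortex sections blind to condition, and divide by the area sampled.
6. Compare tone and quiet groups, with each mouse contributing one value.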